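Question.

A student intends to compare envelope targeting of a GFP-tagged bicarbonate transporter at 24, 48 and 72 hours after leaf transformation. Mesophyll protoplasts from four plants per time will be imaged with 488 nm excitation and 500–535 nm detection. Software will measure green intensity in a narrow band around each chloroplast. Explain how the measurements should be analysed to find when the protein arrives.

Model answer. The analysis treats brightness beside a pigmented structure as an amount of label. Whenever a specimen contributes to the detected light, its own variation in space or time can pass for the target's. For example, brain fluorescence seen through a mouse's skull can rise during running without any calcium signal, possibly because less blood lies in the light path.

Here the contributor is the chloroplast, whose autofluorescence can concentrate in exactly the measured band. Envelope signal would be overestimated, and the protein might seem to arrive by 24 hours when it never arrives at all.

Ring shape and chlorophyll's far-off emission peak cannot exclude this, so identification must precede statistics. Image GFP-free protoplasts at each time with identical settings. Compare rim lifetimes with unambiguous GFP, typically 2–3 ns, and with the usually shorter-lived chloroplast interior, or unmix using both reference spectra. Analyse only the GFP component, with plants as replicates. Report arrival at the first time that the ring is demonstrably GFP and markers place it in the envelope.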